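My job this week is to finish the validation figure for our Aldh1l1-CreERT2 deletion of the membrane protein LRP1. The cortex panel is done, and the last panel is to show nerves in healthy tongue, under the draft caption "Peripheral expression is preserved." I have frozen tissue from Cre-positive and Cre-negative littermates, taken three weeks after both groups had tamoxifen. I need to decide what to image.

That caption rests on the line's reputation. Tongue Schwann cells can express Aldh1l1, and the driver can lower a floxed protein in their nerves. Schwann cells make LRP1, so I should actually expect a decrease. The evidence is narrow, with colocalization coming from tumor-bearing tissue, so I'll first co-stain our healthy tongues for Aldh1l1 and S100.

One positive bundle would prove little. The remaining fraction is roughly 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share of signal, r the fraction losing both alleles, t the time since deletion and h the half-life. If f and r were each one half, three quarters would remain even after full turnover.

The littermate comparison matters most. I'll draw regions on S100 with LRP1 hidden, subtract background and plot one value per mouse. If the groups look equal, I'll confirm cortical induction in those animals and test nerve for recombination. Meanwhile, I'm removing the caption and flagging any claim that our phenotype must come from astrocytes.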